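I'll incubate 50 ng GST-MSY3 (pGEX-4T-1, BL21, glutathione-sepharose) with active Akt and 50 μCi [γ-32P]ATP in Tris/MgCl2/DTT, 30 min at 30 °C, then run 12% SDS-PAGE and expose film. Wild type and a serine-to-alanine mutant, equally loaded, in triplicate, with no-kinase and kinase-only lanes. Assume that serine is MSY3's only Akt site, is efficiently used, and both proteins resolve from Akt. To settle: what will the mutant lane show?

Let's imagine the mutant lights up although both control lanes look fine, and work backwards. We would need something that happens only when the kinase preparation and fusion protein meet.

One candidate is phosphorylation of the tag or linker, which neither control tests. Akt prefers R-X-R-X-X-S/T, however, and GST is a routine carrier for its substrates because it is labelled poorly. The pGEX-4T-1 thrombin linker, LVPRGS, lacks that motif, and this vector has no engineered kinase site. To confuse us, tag labelling would have to rival an efficiently used site, which is very unlikely.

The other candidate is a contaminating kinase in the Akt preparation that labels MSY3 elsewhere. With purified Akt, we would expect a trace at most, mainly on long exposures. Meanwhile, 50 ng is roughly a picomole of substrate, ample for a clear wild-type signal with this much label.

So we expect the mutant lane to be blank, or nearly so, at the GST-MSY3 position, beside a strong wild-type band. Any Akt autophosphorylation will appear at its own position in both lanes and in the kinase-only lane.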